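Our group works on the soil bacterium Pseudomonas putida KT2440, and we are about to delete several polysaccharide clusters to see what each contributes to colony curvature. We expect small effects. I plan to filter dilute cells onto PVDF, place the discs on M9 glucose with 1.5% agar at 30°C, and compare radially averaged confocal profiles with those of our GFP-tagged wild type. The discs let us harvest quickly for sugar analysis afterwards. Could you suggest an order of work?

Your cells have flagella, and they will be sitting on a membrane where the stiff agar cannot restrain them. Motile E. coli K-12 can move on such filters, perhaps in a film of liquid, and forms uneven colonies that vary from one to the next. If KT2440 does likewise, radial averaging could erase your small effects. Settle the parent strain before making any polysaccharide mutants.

1. Delete *fliC* in the tagged strain and confirm loss of swimming in soft agar. Leave adhesin and matrix genes untouched in this parent, because removing them could itself alter shape.
2. Grow it and the wild type in M9 with 0.5% glucose at 30°C, diluting as needed to stay under an OD600 of 0.6.
3. Deposit cells on sterile 0.45 µm PVDF at a dilution that gives isolated single founders by microscopy.
4. Put the discs straight onto agar, cell side up. Keep the pour constant, for instance 8 mL per 35 mm dish.
5. Image at 24 hours, following the outer surface, since oxygen-starved regions may leave GFP dark.
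6. Examine each outline, compare height profiles along several directions, and superimpose independent replicates. This pilot is essential, because the evidence for the deletion is qualitative and comes from E. coli under one condition.
7. If ΔfliC gives symmetric, repeatable colonies, construct every cluster deletion in it and make it your control. If it remains irregular, hold off on radial averaging.
8. Compare closely age-matched colonies by local slope, height and diameter, then lift the discs for extraction.

I would not count on drier plates or a different filter as a substitute, since neither has been tested. Also remember that flagella can be structural parts of a biofilm. If you later ask about native architecture that depends on them, you will need the flagellated strain.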